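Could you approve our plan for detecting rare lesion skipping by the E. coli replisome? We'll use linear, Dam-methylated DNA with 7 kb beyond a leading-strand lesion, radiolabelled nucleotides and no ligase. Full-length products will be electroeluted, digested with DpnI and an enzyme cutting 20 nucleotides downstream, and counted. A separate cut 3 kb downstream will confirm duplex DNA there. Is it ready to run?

You have several purification steps, but none reads what the molecules are made of. Steps that two species both pass leave a mixture looking reassuringly uniform. A bacteriophage stock can give one density band and one shape under the microscope, yet hold two phages that sequencing reveals.

Here the unnoticed companion would be the lagging-strand daughter. In the yeast system it can survive cleavage 20 nucleotides past the lesion, by an unknown mechanism, and it is duplex at distant sites too. Your confirmation would therefore endorse it. I suspect that your counts could overstate skipping, although this needs checking with bacterial proteins.

I'd make two changes first. Stagger sites for three enzymes between roughly 20 and 85 nucleotides, and test progressively wider digests. Yeast re-priming gaps can exceed 85, but yours need calibrating. Then replace the distant cut with a native gel and a denaturing second dimension. Bacterial Okazaki fragments can reach a couple of kilobases, so make your stalled strand about 4 kb, distinct from both them and the restart strand. Adopt the shortest window that loses the fragments and preserves both long strands.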